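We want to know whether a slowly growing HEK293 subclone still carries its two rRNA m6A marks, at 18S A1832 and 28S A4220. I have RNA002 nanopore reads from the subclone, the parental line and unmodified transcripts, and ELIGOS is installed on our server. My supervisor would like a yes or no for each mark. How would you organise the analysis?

A quick yes or no could declare a mark lost when your assay never could see it. Dismissing both marks because m6A is difficult could equally bury a real loss.

E. coli shows why each needs its own verdict. Under RNA002 and ELIGOS, its m6A1618 normally goes uncalled, like its three m5C sites and m4Cm1402. Its chemically identical m6A2030 is normally visible, so absence there points to reduced RlmJ methylation. Findings across labs are mixed, and you must check the human sites afresh.

First, compare each line with the transcripts using identical settings. Try an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less, adjusting on known parental sites. Examine five bases around each adenosine in both directions, remembering that neighbouring modifications can contribute errors.

Next, answer "undetermined" wherever the parent lacks a call or coverage is thin. Where only the subclone lacks it, inspect the error rate. A fall to the transcript's level supports loss, a partial fall suggests reduction, and no fall suggests a threshold effect.

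Finally, use SELECT on both candidate and undetermined sites.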